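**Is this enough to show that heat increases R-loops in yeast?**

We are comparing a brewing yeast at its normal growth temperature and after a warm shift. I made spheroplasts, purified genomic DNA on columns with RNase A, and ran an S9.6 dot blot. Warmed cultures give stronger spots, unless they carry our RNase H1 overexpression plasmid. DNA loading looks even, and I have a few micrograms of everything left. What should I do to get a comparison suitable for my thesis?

**Best answer:** Use the leftover DNA to establish what the antibody is binding. At present you have shown an increase in S9.6-reactive material.

The antibody's preference for hybrids over double-stranded RNA is only around five- to sixfold. Cells contain plenty of structured RNA, and RNase A, which mainly attacks unpaired regions, can leave enough to produce a dark spot. The plasmid result does not exclude this, because changing R-loop levels in living cells can also change how much structured RNA accumulates.

Here is the full procedure.

1. Use preparations made identically. For new ones, try half the kit's RNase A, since that enzyme can damage hybrids too.
2. From every culture, including the unheated and plasmid controls, measure out three aliquots of about 300 ng in RNase III buffer.
3. Leave A without enzyme. Give B about 2 units of RNase III to destroy duplex RNA. Give C the same RNase III plus RNase H.
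4. Incubate all three for three hours at 37°C.
5. Extract with phenol/chloroform and precipitate with ethanol.
6. Spot equal amounts, about half of each aliquot, on a single membrane. Probe and image without saturation.
7. Confirm that C is nearly blank. If it is not, repeat with more enzyme or time. Resistant signal must not be counted as hybrid.
8. Calculate **hybrid signal = B − C** separately for each culture. A − B estimates its double-stranded RNA contribution. Do not borrow a background from the unheated culture, whose contamination may differ.

If B − C rises with warming, you have evidence for more hybrids, and suppression by the plasmid now strengthens it. RNA interference with S9.6 binding measurements is known from yeast hybrid mapping, but only your digests can show its size here.

Describe the outcome as semiquantitative. You see only hybrids that survive purification, so a blank cannot rule out scarce or short-lived R-loops.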